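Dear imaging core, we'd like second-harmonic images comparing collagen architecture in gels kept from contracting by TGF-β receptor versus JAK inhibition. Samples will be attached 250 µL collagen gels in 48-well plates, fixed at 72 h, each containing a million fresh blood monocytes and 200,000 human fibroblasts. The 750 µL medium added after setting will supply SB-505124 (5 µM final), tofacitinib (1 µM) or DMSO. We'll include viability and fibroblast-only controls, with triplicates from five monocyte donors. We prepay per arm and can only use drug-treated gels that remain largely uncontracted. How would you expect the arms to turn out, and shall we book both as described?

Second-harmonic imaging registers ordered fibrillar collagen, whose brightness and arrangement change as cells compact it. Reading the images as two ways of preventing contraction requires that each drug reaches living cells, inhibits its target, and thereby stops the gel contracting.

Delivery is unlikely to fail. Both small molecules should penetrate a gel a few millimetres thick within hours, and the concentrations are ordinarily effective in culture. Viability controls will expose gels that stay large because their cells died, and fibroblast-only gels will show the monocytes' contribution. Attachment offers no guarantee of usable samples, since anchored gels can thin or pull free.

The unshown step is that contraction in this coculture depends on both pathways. Even if it does, there is a complication that no inspection of the protocol would reveal, because it emerged only when tested experimentally. Tofacitinib at 1 µM can fail to prevent contraction when supplied from the start, yet largely prevent it when withheld until about 24 hours, roughly a day before contraction begins. SB-505124 can behave the other way round, working only when given early. Why early tofacitinib fails is unknown, and the evidence is slim enough that 24 hours is only a starting point.

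The plan could therefore yield contracted DMSO gels, open SB-505124 gels and contracted, unusable tofacitinib gels. Comparing the two addition times directly would show whether that happens here.

Payment should wait for that comparison, run in triplicate with two donors. SB-505124 should stay in the initial medium, while tofacitinib is given either initially or for the first time at 24 hours. The delayed wells need 10 µL of 100 µM drug added to the existing 1 mL of gel and medium, with matched DMSO in the rest. Each arm can then be booked on a schedule that preserves its gels at 72 hours while DMSO gels contract.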